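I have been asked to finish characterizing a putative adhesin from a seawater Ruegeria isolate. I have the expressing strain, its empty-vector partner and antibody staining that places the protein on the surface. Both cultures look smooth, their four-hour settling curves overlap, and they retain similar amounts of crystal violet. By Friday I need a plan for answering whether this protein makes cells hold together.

Ordinarily I would repeat the settling assay and report no effect, but that assay only detects cells that meet, stick and sink unaided. Attachments needing close contact could escape it, and crystal violet depends on sticking to a surface. I need to pack the cells and watch them come apart.

I will dilute late exponential cultures in medium to OD600 0.5 and spin 5 mL in matching 15 mL tubes (3,200 × g, 5 minutes, 4 °C). Then I must resist my habit of decanting and vortexing, because the intact pellet holds the signal. The tubes will roll at 33 rpm at room temperature, and I will read OD from the top at 0, 30, 45, 60, 90 and 120 minutes.

Three independent experiments will give me trapezoidal areas under the curves to compare by ANOVA with Tukey's test. A smaller area would suggest stronger cohesion, provided total OD matches after final resuspension. These settings have little testing behind them, so I will first check that my control disperses gradually.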